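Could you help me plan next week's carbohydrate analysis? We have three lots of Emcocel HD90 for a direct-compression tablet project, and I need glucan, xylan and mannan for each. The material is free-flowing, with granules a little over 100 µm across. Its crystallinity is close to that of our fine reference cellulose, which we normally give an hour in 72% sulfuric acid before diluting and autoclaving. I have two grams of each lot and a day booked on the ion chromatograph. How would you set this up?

A quick run with your usual procedure would probably report too little glucan and too large a share of hemicellulose. HD90 is coarse and agglomerated, and it can remain partly undissolved after an hour despite its ordinary crystallinity. Plan on milling it and swelling it for four hours.

1. Ball-mill some of each lot to break up the agglomerates, then dry it.
2. Accurately weigh portions of about 5 mg, in triplicate for both a one-hour and a four-hour swell. Include your reference cellulose as a control.
3. Add 50 µL of 72% (w/w) sulfuric acid and mix until all the powder is wet.
4. Hold at room temperature for the assigned time, mixing occasionally. Do not assume that four hours in a 30 °C bath is equally safe.
5. Carefully add 1.45 mL of water. Autoclave at 121 °C for one hour with sugar recovery standards.
6. Centrifuge, record any pellet, and analyse the supernatant.
7. Calculate each polymer's percentage as 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery). Use 0.90 for glucose and mannose and 0.88 for xylose.
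8. Add the percentages and see how close they come to 100. Do not rescale them, since that would hide undissolved material.

If glucose rises with the longer swell while xylose and mannose hold steady, use the four-hour values. I would not expect noticeable loss of either minor sugar at room temperature, but falling xylose would mean degradation.

Four hours is a starting point with thin evidence behind it, and the separate contributions of milling and time are unknown, so the paired times are your check. Some 6–7% of the mass may still be unexplained. Measure lignin and extractives before calling that undissolved cellulose, and state the shortfall for each lot.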